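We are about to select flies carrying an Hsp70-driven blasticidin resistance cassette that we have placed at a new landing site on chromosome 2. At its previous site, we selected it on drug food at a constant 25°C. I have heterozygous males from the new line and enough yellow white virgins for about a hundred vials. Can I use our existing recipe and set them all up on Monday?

Spend those flies on a calibration first. Resistance depends on the insertion site as well as the marker. Background Hsp70 expression can protect against blasticidin at one location and fall short at another, probably because expression is lower there. Your old dose could kill carriers, while a gentler one could let non-carriers through.

Prepare vehicle and several doses around your current one. At each, set up eight vials of the new cross and eight of yellow white alone, with three pairs in each. Leave half at 25°C. Heat shock the others on days 1, 3, 5 and 7 by lowering them three-quarters into 37°C water for 30 minutes. Then clear all parents and tally adults through day 21.

For each heat treatment, calculate drug yield over vehicle yield. Adopt the lowest dose that leaves no yellow white offspring and about 50% of the cross, with PCR confirming carriers. If only heated vials achieve that, make induction routine. The schedule is workable but not a proven optimum.

For future constructs, prefer nptII with G418, and expect to need heat with hph.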